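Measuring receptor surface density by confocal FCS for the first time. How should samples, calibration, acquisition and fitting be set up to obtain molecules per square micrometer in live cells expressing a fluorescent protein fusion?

Measure the mean number of surface molecules, N, in a spot centered on the membrane and divide by the effective area, πw², where w is the calibrated 1/e² beam radius. For example, N = 10 with w = 0.2 µm gives about 80 molecules/µm².

Use a monomeric tag such as mEGFP, and plate cells on coated #1.5 glass. Transfect sparingly and measure after 24 to 48 hours in HEPES-buffered HBSS containing calcium and magnesium. Choose dim cells, ideally with 10 to a few hundred molecules/µm². Include untransfected cells for background and a monomeric membrane protein with the same tag as a brightness standard.

Use a 1.2 NA water objective and a pinhole of one Airy unit. Each day, after warm-up, adjust the correction collar for maximum counts per molecule with 10 to 20 nM Alexa 488. Calculate w² = 4Dτ from its diffusion time, taking D as about 410 to 440 µm²/s near room temperature and correcting for your actual temperature.

Focus on the upper membrane over the nucleus, avoiding bright vesicles. Start around 0.5 to 1 µW at the sample, and confirm that halving the power leaves N and diffusion time unchanged. Record five 10 to 20 second runs per spot, rejecting those with drift or spikes, for 15 to 20 cells across three preparations.

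Fit 2D diffusion with a microsecond dark-state term, taking N from the diffusion amplitude alone. Expect receptor diffusion times of roughly 20 to 100 ms. A shoulder near 1 ms can be intracellular receptor, which inflates surface counts. Check on a few cells by doubling the pinhole diameter, which lengthens diffusion times but barely affects blinking. If the shoulder slows, add a fast 3D diffusion component and take surface N as total N times the slow fraction, assuming equal brightness. Correct for uncorrelated background by multiplying N by (1 − B/F)², where B is background and F is total count rate.

Report the result as mobile fluorescent particles per µm², because immobile receptors and immature tags are missed and an oligomer counts once. Defocus inflates N, so if repeats disagree, take a z-series in 0.2 µm steps and fit for the minimum N.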